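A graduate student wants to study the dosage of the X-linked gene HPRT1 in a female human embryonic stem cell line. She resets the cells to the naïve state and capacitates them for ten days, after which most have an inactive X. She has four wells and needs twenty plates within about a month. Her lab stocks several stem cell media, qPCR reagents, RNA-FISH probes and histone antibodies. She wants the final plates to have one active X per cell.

**Question 1. Should she expand in E8, or maintain Wnt inhibition with XAF (XAV939, Activin A and FGF2)?**

She should pick E8. Staying close to capacitation conditions feels cautious, but erosion, the progressive loss of X silencing, runs faster in XAF. Given seven weeks or so, XIST can be lost there entirely, whereas it persists in E8. This does not implicate XAV939 specifically, as many ingredients differ. Nor is it certain to hold for every line, so she should grow some of the same batch in each medium and track the eroded proportions.

**Question 2. What should she do between now and harvest?**

She first stores frozen cells, reference RNA and fixed coverslips. She then seeds Geltrex-coated plates in E8 under 5% oxygen and feeds them every day. Each passage uses 0.5 mM EDTA or TrypLE, with 10 µM ROCK inhibitor for the next 24 hours.

Every few passages she checks XIST against her reference by qPCR. Since even naïve cells transcribe XIST, she also performs combined H3K27me3 staining and XIST/XACT RNA-FISH now, after roughly three weeks and on the final plates. She harvests at the first opportunity and goes back to her vials if erosion continues to mount, because E8 gives only temporary protection and no repair.

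**Question 3. Suppose two nuclei both show biallelic XACT. One has an XIST cloud overlapping an H3K27me3 domain, and the other has neither. What can she conclude?**

Only the second is eroded. The first has an inactive X that has kept XACT, as newly inactivated chromosomes sometimes do. Bulk XACT cannot replace this scoring, because it may decline while a culture erodes, and both nuclei could have normal karyotypes.

Before drawing conclusions about dosage, she must still confirm that one HPRT1 allele is silent, by nascent RNA-FISH or single-cell allelic expression. She should not presume random inactivation, and should expect most imprints to have been lost during resetting.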